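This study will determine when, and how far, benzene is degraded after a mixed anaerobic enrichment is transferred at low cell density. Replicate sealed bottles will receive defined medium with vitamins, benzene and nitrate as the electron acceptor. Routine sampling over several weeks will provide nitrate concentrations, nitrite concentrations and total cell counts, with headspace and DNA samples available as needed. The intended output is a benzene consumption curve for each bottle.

Strong growth and substantial nitrite can precede any benzene consumption in heavily diluted enrichments, apparently because other members use medium additives first. We will therefore interpret an early, steady nitrite rise as probably little or no degradation. We will not divide it by 10–15, which could assign tens of micromolar consumption to untouched bottles.

Consumption curves will come from gas chromatography of many replicates. Uninoculated controls will reveal physical losses, while benzene-free and vitamin-free controls will test the background donors, whose identity remains uncertain.

For each bottle, we will plot nitrite against nitrate consumed, and benzene against nitrite. A drop below one-for-one nitrite accumulation will mark a candidate onset, subject to confirmed benzene loss. Later nitrite will also remain unconverted, since its slower accumulation understates degradation.

Bottles will be grouped by degradation stage. Degrader abundance will equal total counts multiplied by copy-number-corrected 16S fractions.

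Finally, assuming denitrification, we will count two electrons per nitrite accumulated and five per remaining nitrate consumed. The excess over benzene-free controls will be compared with 30 per benzene lost, allowing for biomass.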